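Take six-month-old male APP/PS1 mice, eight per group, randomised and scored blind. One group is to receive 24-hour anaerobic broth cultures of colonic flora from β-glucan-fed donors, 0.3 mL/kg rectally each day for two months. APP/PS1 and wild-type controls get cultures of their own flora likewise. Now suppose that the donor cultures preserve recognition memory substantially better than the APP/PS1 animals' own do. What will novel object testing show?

Novel object testing relies on a mouse remembering the familiar object and so spending longer with the new one. By eight months, APP/PS1 mice commonly show a weakened preference, which leaves room for a benefit to appear.

If the test missed a real benefit while the controls looked normal, the likeliest hidden step would be an effect of the donor culture on exploration itself. Gut discomfort or altered anxiety could reduce object contact or make novelty aversive in that group alone. This would have to be pronounced to conceal a substantial memory advantage. All groups receive the same rectal handling and cultured material, the volume is tiny, and a discrimination ratio allows for moderate differences in activity. It is therefore unlikely, and total exploration times would help to reveal it.

Another unseen step is the culture, since 24 hours in broth changes the community and the dose is only about 9 μL for a 30 g mouse. That could limit efficacy, but you have supposed that these cultures work as given. It only affects whether you can attribute the benefit to the donors' original flora.

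I would expect the mice given donor cultures to spend a larger share of their time with the novel object, giving a higher discrimination index than the APP/PS1 controls. Those controls should lie nearer chance, which is 50% of exploration time or an index of zero. Wild-type mice should show a clear novelty preference, and the treated group should move towards them without necessarily matching them.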